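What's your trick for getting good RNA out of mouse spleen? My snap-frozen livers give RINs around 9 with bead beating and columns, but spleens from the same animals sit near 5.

Take the spleen first, use very little, and never let it thaw outside lysis reagent. Spleen is much richer in RNases than liver, so handling that gives excellent liver RNA can still ruin it.

Cut pieces of about 5 to 10 mg and freeze them in liquid nitrogen within a minute or two. Move each straight from dry ice into 1 mL of TRIzol and beat immediately, using two 20 to 30 second bursts with cooling between. Handle only a few tubes at once, and skip weighing frozen pieces. After chloroform separation, mix the aqueous phase with an equal volume of 70% ethanol and load your usual column. Include DNase, because spleen is packed with DNA. If you prefer columns alone, use at least 600 µL of lysis buffer with fresh 1% beta-mercaptoethanol. A stringy lysate means too much tissue.

To locate the problem, extract a small chip of an existing spleen this way. A good RIN points to thawing or overloading, while another 5 suggests damage during collection or storage. In that case, put thin fresh slices into ten volumes of RNAlater overnight at 4 °C next time, or homogenize directly at necropsy. Your existing RNA should still serve for short-amplicon qPCR if quality is similar across groups.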